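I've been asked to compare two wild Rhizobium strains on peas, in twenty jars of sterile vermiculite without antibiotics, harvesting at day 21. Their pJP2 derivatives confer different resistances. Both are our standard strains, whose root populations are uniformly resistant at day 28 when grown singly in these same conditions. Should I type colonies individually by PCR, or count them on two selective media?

I'd be trusting an added element after weeks of division, and populations can drift towards cells free of such burdens. Gene-edited cells become scarcer after polyethylenimine delivery, probably because neighbours that got less of the toxic reagent outgrow them. My version would be plasmid loss, which affects some wild rhizobia despite RK2 par genes and makes good competitors look feeble on antibiotic plates.

But that requires sensitive descendants to build up on the roots. These particular strains stay resistant on this host, in these jars, for longer than I need. PCR would therefore recover no hidden population. I'll use the two selective media, plate both the inoculum and the day 21 washes, and divide the final strain ratio by the starting one, without correction.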